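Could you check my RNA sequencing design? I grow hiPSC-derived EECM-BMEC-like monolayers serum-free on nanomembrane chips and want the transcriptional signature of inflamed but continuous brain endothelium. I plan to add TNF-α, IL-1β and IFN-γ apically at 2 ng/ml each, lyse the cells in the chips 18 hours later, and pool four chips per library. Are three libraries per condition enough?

Fix the dose before counting libraries, because yours would probably profile the survivors of a damaged layer. Overnight, about 10 pg/ml of each cytokine activates these cells, 25 pg/ml disrupts most barriers, and 50 to 100 pg/ml causes cell loss.

Those figures come from one line, so pilot 0, 1, 10, 25, 50 and 100 pg/ml for your 18 hours. First inspect each whole live membrane by phase contrast, since lysis destroys the evidence of holes. Then sequence at a dose, probably 10 pg/ml, that raises ICAM-1 while preserving coverage and nuclear counts.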